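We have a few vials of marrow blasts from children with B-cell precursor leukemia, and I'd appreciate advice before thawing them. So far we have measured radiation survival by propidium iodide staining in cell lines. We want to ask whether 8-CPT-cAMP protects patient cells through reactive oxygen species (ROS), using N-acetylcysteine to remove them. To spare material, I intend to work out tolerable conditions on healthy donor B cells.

Spend your first blasts on four unirradiated cultures: vehicle, 100 μM 8-CPT-cAMP, 100 μM ascorbate and both together. Leave N-acetylcysteine out. Combined with this agonist, it triggers extensive apoptosis in leukemic B-cell precursors, including primary cells, seemingly for reasons other than ROS removal. After irradiation, that would pass for reversal of protection. Normal blood B cells escape the interaction, so your donor test would falsely reassure you, as would testing the antioxidant alone.

1. Read death at 24 hours for each patient. Proceed only if the combination shows no clear excess over its components. Otherwise, choose another scavenger, since background correction will not help.
2. Repeat the four conditions with and without radiation. Ascorbate goes in an hour before agonist, and irradiation follows 45 minutes after agonist.
3. Confirm ROS suppression with CellROX Green two hours later.
4. Compute 1 − (irradiated viability / matched unirradiated viability) at 24 hours.

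If the agonist still lowers this value as much despite reduced ROS, dependence is unlikely. If its benefit shrinks, confirm with another compatible scavenger.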